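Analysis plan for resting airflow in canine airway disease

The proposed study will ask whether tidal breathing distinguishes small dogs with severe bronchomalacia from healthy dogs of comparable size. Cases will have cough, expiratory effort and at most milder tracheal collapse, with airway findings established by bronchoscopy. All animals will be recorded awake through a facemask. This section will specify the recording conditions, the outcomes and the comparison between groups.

The primary outcomes will be measured against time. Dogs of this kind exhale quickly and then enter a low-flow tail lasting about three quarters of expiration, whereas healthy dogs have very little tail. Because it contributes little volume, the tail barely appears on a flow-volume loop, and the expiratory curve is not scooped or flattened. An analysis built on concavity would fail to separate the groups.

Each dog will acclimate for several minutes to a quiet room and a snug mask, with its head held neutral. Flow will be sampled at 200 Hz through a calibrated, size-matched pneumotachograph, and 5–10 repeatable, artifact-free breaths will be retained. Where a tail appears doubtful, the operator will reseat the mask, re-zero the signal and record again.

The first primary outcome is the low-flow fraction. On each flow-time trace, we will locate the expiratory peak and the subsequent fall below 25% of that peak. The time from this crossing to end expiration will be divided by total expiratory time.

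The second is the normalized expiratory volume-time area. Flow will be integrated to give a curve descending from tidal volume to zero. Its area will be divided by the product of tidal volume and expiratory time and expressed as a percentage.

Values will be averaged within each dog. We expect cases to have higher fractions and lower areas. We will also tabulate dogs with a fraction above 0.14 or an area of 31% or less, as unvalidated starting thresholds.

Loops will be read beside both time plots. The ratio of peak expiratory to peak inspiratory flow, which is raised in affected dogs, will be a secondary outcome.

Bronchoscopy alone will determine the diagnosis, and no case will be reclassified for lacking a scoop. The study's conclusion will rest on the between-group differences in the two primary outcomes, reported with confidence intervals.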